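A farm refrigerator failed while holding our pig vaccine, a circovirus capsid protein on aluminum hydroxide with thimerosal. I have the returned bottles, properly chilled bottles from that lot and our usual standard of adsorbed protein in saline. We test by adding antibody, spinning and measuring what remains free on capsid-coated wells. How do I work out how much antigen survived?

Use the chilled bottles as your reference. Thimerosal accompanies the supernatant into the wells and can lower peak absorbance and alter the slope, so the saline standard could exaggerate survival.

Dilute chilled and returned vaccine identically in one run. Fit the chilled series with a four-parameter logistic, then reuse its plateaus and slope to find the returned vaccine's midpoint concentration, EC50. Percent surviving is 100 × chilled EC50/returned EC50. This approach needs verifying for your antigen and adjuvant, so confirm that the shapes agree and known dilutions recover at 80–120%.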